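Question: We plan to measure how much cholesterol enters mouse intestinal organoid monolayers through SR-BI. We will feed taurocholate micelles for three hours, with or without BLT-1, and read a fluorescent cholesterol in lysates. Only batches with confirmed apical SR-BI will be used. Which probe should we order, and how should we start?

Best answer: Most people would worry about receptor expression, but your batch selection covers that. I would look at asking a small molecule to carry a dye. An attachment of comparable size can change what its carrier touches. In sensors built from hinged proteins, bulky fluorescent insertions can spoil the response, probably by hindering folding or closure.

Your dye could likewise change how the sterol enters, making a busy receptor look idle. That is only a suspicion in organoids, but in micelle-fed Caco-2 cells, 22-NBD-cholesterol can ignore BLT-1, probably by entering passively, while 21-methylpyrenyl-cholesterol uptake drops by over 60%.

Since NBD can hide SR-BI activity at any replicate number, order the pyrene probe as your tracer. Labs report mixed results, so pilot both at 5 µM in 5 mM taurocholate micelles, with 10 µM BLT-1 or vehicle. A fall in pyrene alone would support specific inhibition. Before calling NBD a passive control, test it against ezetimibe and SR-BI knockdown.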